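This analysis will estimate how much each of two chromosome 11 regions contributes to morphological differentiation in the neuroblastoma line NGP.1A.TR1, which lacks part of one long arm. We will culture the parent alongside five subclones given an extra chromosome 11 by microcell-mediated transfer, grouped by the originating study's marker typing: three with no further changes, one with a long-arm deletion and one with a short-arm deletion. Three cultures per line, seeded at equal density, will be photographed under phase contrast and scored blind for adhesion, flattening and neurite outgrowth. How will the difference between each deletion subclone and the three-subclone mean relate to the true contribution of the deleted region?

Let's write down what the subtraction assumes. The three reference subclones must each carry an intact extra chromosome 11, and each deletion subclone must differ from them only in its named region.

First we compare the chromosome with the typing. Chromosome 11 spans about 135 Mb. If we suppose ten to twenty informative markers, the gaps average roughly 7 to 14 Mb, enough to hide dozens of genes each. A marker's presence also says little about copy number when parental homologues are present. Meanwhile, microcell transfer often breaks chromosomes, and drug selection guarantees only the resistance marker's neighbourhood. Two of our five subclones already have deletions large enough to detect, so further unseen ones are likely.

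Next we compare growth rates. Growing a clone to a million cells takes about twenty doublings, before any later passages. Differentiating cells divide more slowly, so culture favours losing exactly the regions we are measuring. As a rough illustration, a variant with a 20% advantage per generation goes from 1% to a majority in about 25 generations. The original typing need not describe today's cells.

How much would that matter? If one reference clone has lost the effect, the reference mean's gain over the parent falls by a third. If a deletion clone has a second relevant loss, we assign that entire effect to the wrong region, with no independent clone to expose it. Replicate cultures share these errors.

So the differences will not reliably estimate the regional contributions. Hidden losses in the references will tend to shrink or reverse them, while extra losses in a deletion clone will inflate them, and the net bias cannot be known without retyping. We should run SNP arrays or array CGH with chromosome 11 FISH on all six lines at the passage scored, regroup by actual content, and confirm candidate regions in independent clones.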